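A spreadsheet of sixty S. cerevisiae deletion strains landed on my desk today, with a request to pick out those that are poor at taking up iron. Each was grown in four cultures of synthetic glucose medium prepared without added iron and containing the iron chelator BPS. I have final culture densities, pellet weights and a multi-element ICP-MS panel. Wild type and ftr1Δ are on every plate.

Is there any reason not to go by iron itself? There would be in nutrient-sufficient medium. There, high-affinity uptake mutants can show normal Fe, Cu, Co, Mn and Zn and, on limited evidence, stand out only through high molybdenum. I would then select on high Mo alongside low Fe or Cu, and weigh iron deficiency against mitochondrial damage.

But these cultures had BPS and no added iron. The cells depend on high-affinity uptake, and there is no plentiful supply to cover for a defect. Failure should show directly as less iron accumulated, poorer growth or both. I also have no grounds to carry the Mo marker into a medium where even wild type is short of iron.

So I'll do the ordinary analysis. I'll normalize Fe to pellet weight, correct for plate and rank the strains against wild type. I'll read final density alongside it, since starved cells may simply stop growing, and check that ftr1Δ stands out. The strongest candidates get an iron add-back test and complementation with the missing gene.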